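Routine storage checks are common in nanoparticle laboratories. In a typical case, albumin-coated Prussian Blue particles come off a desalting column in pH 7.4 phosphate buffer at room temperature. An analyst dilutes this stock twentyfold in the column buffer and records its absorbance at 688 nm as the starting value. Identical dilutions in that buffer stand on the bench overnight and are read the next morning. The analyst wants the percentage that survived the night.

The recorded starting value is a sound reference. Trouble arises when particles pass from water into neutral buffer, where their band reversibly blue-shifts and drops by about a fifth in seconds. A water reference then mistakes that drop for decomposition, and an immediate reading in buffer must replace it.

Here the stock, reference and samples already share one medium and pH, so no such step is expected. Subtract the buffer blank and calculate 100 × morning absorbance / starting absorbance, as usual. No further correction is needed, and the result estimates survival since dilution.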